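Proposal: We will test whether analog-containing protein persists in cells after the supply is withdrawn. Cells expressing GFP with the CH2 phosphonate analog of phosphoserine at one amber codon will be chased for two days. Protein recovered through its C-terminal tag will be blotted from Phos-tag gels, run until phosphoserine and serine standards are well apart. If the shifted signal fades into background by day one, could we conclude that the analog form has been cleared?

Review: Many readers will worry about products truncated at the amber codon, but these lack the C-terminal tag and won't be recovered.

My concern is that the stopping point of the separation is set by two reference species, while the claim concerns a third. A method can be excellent for its references and insensitive to something else, and then a dwindling signal drops out of sight well before the material is gone. Here neither standard contains the analog. If its band is spread out, the late samples will look empty first, and you will report clearance too early.

There is specific reason to expect this. Although the phosphonate's pKa would suggest a position between serine and phosphoserine, the analog form can be retarded much more than either, and it becomes diffuse on runs long enough to split those two. The cause is unknown and few proteins have been examined. As written, the result would not establish clearance.

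Please add an analog standard made in E. coli, and a culture never given analog. Begin with an 8% gel at 25 mA for 100–120 minutes, and shorten the run if that standard smears. Serine and phosphoserine may merge, which costs this experiment nothing. Transfer the entire resolving gel, and follow the compact high band that aligns with the analog standard through the chase.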